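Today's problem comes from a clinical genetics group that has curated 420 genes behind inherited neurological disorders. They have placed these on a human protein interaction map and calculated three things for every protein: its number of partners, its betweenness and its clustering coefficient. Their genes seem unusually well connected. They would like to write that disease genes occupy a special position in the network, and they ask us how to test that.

Ask yourselves what else those genes share. Disease genes concentrate in particular functions, and functions have their own topology. Complexes are dense, metabolism is sparse, and multifunctional genes have more partners. Uniform random controls therefore usually exaggerate what belongs to disease. Neither systematic screening nor degree matching fixes this. We need non-disease sets that do the same jobs.

Start with Gene Ontology biological process annotations, including ancestors. Discard electronic annotations, and also those inferred from physical interactions, which would make the argument circular. Keep terms covering at least 500 genes whose children each cover fewer, adjusting that threshold to get several dozen terms. Work only with annotated network genes, and remove your disease genes, along with those of related disorders, from the control pool.

Now comes the important part. You cannot fill each term's quota separately, because every gene drags its other annotations along. So draw a random set S as large as your disease set D, and compute Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count the genes carrying term t. Propose exchanging a random member for a random pool gene outside S. Accept only if the sum falls. Stop at zero or after 100,000 proposals, and confirm a plateau. Restart independently until you have 1,000 sets, and draw unmatched sets from that pool too.

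Your matched sets should have far smaller distances and reproduce the disease genes' mean number of terms. Inspect their overlap, since near copies make an unreliable null, and repeat with finer terms.

Finally, plot disease quantiles against both controls across the interquartile range. At each quartile, p is the fraction of sets at least as extreme. Report both comparisons. A gap that vanishes is consistent with functional composition. One that survives goes beyond the annotated functions, although it proves no causation, and unannotated genes and gene-specific study bias remain unaddressed.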